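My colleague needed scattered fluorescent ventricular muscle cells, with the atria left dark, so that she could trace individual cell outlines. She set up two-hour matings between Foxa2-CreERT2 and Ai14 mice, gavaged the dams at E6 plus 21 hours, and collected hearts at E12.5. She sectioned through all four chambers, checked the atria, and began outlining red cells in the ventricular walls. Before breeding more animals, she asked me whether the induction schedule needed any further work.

She should keep the schedule and carry on measuring cells.

A reviewer might worry that tamoxifen remains active for at least a day, well into the period when atrial progenitors leave the streak. That matters when both cohorts express the driver, especially if the second expresses more. With T-CreERT2, an early gavage would mark the atria more thoroughly than the ventricles, and she would have to recognise the early cells by their disappearance from the label as dosing was postponed.

Her driver is Foxa2, which atrial progenitors lack. Lingering drug has no CreERT2 to activate in them, so neither a dose-time series nor a comparison of Cre levels between stages would improve her experiment. Inspecting formed atria at E12.5 was the appropriate routine check.

She should budget for some unlabelled hearts and for coverage of roughly a tenth of the ventricle, which suits the tracing of single cells. Label in the outflow tract, endoderm and axial mesoderm is expected and will not interfere with measurements confined to ventricular muscle.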